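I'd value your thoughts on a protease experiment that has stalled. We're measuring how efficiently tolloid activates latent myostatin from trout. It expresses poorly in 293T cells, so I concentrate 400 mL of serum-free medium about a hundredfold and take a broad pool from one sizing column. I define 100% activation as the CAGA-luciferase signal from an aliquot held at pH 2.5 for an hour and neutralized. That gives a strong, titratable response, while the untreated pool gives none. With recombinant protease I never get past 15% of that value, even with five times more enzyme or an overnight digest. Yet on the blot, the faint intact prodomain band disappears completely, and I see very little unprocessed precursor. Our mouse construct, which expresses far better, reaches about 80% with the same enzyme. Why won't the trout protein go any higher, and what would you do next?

I suspect your trout protein is already fully activated and the 100% value is inflated. Partly purified 293T medium can signal on its own after acid. The source is uncertain, but the cells secrete latent TGF-beta, which would survive your concentration and broad sizing cut. Acid activates it and CAGA cells respond strongly and titratably, whereas tolloid alone does not activate it. That would explain why the prodomain disappears while the signal plateaus, and why the abundant mouse protein is much less affected.

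Next, assay untreated, acid-treated and digested pool with the selective myostatin/GDF11 antagonist GASP1 at 100 nM, the pan-TGF-beta antibody 1D11 at 10 to 20 µg/mL, or control IgG. Follistatin at about 1 µg/mL is a less selective substitute for GASP1. Preincubate for 30 to 60 minutes, include TGF-beta1 and myostatin controls, and compare dilution curves. If I'm right, 1D11 will pull the acid signal down toward the digest value, while GASP1 will remove the digest signal, confirming that it blocks trout myostatin. Empty-vector medium processed identically should reproduce the GASP1-resistant acid response. Include acid-treated buffer to catch pH artifacts.

If the background is confirmed, recalculate efficiency from GASP1-sensitive activity, converting non-saturating readings to myostatin equivalents before subtracting, because the curve is nonlinear. If background dominates, suppress it with 1D11 in both arms or purify further first. For future preps, put an affinity tag on the prodomain's N terminus, after the signal peptide, and purify before sizing.

If the gap persists in GASP1-sensitive activity, acid-treat the digest alongside a mock digest. Recovery of full activity suggests that cleaved prodomain fragments remain bound and inhibitory, which could be a real species difference. Failure to recover it suggests that released ligand is sticking to plastic or being degraded, so use low-binding tubes, 0.1% BSA and a shorter digest.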